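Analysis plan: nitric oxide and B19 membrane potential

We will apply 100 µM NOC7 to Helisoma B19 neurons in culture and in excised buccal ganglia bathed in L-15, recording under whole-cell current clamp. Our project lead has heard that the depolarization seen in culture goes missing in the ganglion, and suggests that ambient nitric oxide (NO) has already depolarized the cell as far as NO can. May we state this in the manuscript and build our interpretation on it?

We may not state it as fact. This dose depolarizes isolated B19 by a few millivolts and leaves B19 in the ganglion essentially unchanged. The ganglion's NO synthase activity is responsible, and inhibiting the enzyme brings the response back. Saturation is a plausible account of how that happens, but it is unproven. Endogenous NO could instead maintain an inhibitory circuit that cancels the donor's effect. Both accounts predict recovery, so recovery alone cannot choose between them.

We will proceed as follows.

1. We will measure the voltage change produced by the same dose in both preparations. Cultured cells will be read at about 30 seconds and 3 minutes, covering the initial and sustained phases.

2. We will incubate ganglia for 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole. Controls will receive vehicle for an equal period, so that time and solvent are accounted for.

3. We will record each cell's resting potential before adding the donor.

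4. We will apply 100 µM NOC7, which supplies NO independently of the enzyme. The primary outcome is the depolarization in inhibited ganglia compared with controls. We expect about 3 mV, near the initial response in culture, against essentially none.

5. We will subtract the mean control resting potential from the mean inhibited resting potential and report the confidence interval. Saturation predicts a negative difference about as large as the restored response, or roughly −3 mV.

We will not use cadmium or low-calcium saline to exclude circuit effects. Both disturb B19's own calcium entry, and 500 µM cadmium eliminates the sustained response even in isolated cells.

The manuscript will say that endogenous synthase activity masks this voltage response in excised ganglia. We will adopt saturation as a working explanation only if the inhibited group alone responds and also shows the predicted baseline shift. Otherwise, we will report the masking without assigning a mechanism.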